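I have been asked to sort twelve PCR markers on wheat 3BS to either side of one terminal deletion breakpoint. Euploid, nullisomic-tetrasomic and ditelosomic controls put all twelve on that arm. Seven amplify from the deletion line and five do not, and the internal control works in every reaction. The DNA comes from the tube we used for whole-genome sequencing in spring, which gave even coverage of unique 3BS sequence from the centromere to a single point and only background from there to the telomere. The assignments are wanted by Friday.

Can I trust a positive result from just one line? That goes wrong when a broken chromosome has picked up a piece of its own distal end, too small to show by banding. Markers on the piece amplify and get called proximal although they belong near the tip. If a karyotype were all I had, I would add at least two independent lines broken farther out and require each proximal marker to appear in those too.

But this very DNA has been sequenced. A retained piece would show as an island of coverage beyond the breakpoint, wherever it had reattached, and there is none. Coverage on the centromere side has no gaps either. The line's content is already known in finer detail than extra deletion lines could give me, so the ordinary reading holds.

I will report the seven positive markers as proximal and the five negative markers as distal. The internal control rules out failed reactions. I will give the boundary as the coordinate where coverage ends and send the table today.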